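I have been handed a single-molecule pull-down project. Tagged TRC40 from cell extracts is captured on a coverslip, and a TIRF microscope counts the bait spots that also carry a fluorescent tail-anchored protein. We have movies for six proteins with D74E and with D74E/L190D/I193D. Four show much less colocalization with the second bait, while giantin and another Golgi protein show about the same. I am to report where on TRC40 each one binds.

My first impulse is to put four in the groove and two elsewhere. But that assumes the aspartates leave a groove that binds nothing. They add a negative patch, which might suit certain segments. Counting single molecules does nothing to remove that ambiguity, because it lies in the bait.

So I will read the transmembrane segments first. Mean Kyte–Doolittle hydropathy near or above 2.05 favors trapping, though imperfectly. Central histidines are the feature that predicts retention by this mutant. Giantin has one, and I need to check the other protein. Could they simply have backup pathways? That would not explain it, since Sec61β can localize without TRC40 and still needs the groove for trapping.

The missing sample is D74E/L190K/I193K. I will run it beside both existing baits, wild type and empty vector, using ultracentrifuged cytosol without detergent or crosslinker.

For each bait, I will subtract chance overlaps, divide client-positive bait spots by all bait spots, and divide that fraction by the D74E value. Increases matter too. I will confirm the differences by blotting.

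Loss with aspartates supports ordinary groove binding. If a protein stays with aspartates but leaves with lysines, I will report probable charge-sensitive groove binding. Only if it stays with both will I suggest another mode, perhaps chaperoning.

Next I will stain cells for diffuse client and see whether digitonin washes it out, as it should for a cytosolic pool. Whether each protein needs the pathway is a separate question, which I can address by depleting TRC40 and WRB together and measuring its level.

I should not oversell the charge explanation. It comes from a few related golgins, and charge reversal does not release them all. Replacing the histidine would test it. Nor does a shared spot prove a targeting intermediate. For now, those two binding sites remain unassigned.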